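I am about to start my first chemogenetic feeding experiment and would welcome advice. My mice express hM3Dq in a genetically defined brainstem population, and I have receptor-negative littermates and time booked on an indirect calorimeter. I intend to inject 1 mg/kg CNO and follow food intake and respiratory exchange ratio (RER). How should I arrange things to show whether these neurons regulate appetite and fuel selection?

Make choosing the dose your first experiment. Your planned dose can activate brainstem cells so strongly that mice become torpor-like, and then intake and RER fall partly because the whole metabolism has slowed. Littermates without the receptor cannot rule that out.

After three days of habituation and three of baseline, run vehicle alongside 0.03, 0.1, 0.3 and 1 mg/kg. Note the room temperature, and take body temperature just before injection and 2 and 24 hours afterwards. View energy expenditure hour by hour, because a short drop can vanish in a daily average.

Do the main experiment at the weakest effective dose that preserves both temperature and expenditure. It could be around thirty times below your planned dose, though the evidence is narrow and circuits probably differ. Keep higher doses apart in your report, or describe the effects together if they never separate.

Finally, check that RER still falls relative to vehicle with food removed an hour before daytime dosing, and test conditioned taste avoidance before calling the response satiety.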